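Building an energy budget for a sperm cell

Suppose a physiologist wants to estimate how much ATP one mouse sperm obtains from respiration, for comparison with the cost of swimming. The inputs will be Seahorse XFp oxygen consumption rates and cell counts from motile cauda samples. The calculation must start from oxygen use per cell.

Attachment is unnecessary: about 8 × 10⁶ sperm per 200 µl yield steady respiration and acidification after two cycles, with oxygen recovering completely between readings. This is established for B6D2F1 mice. Only 2 µl is measured, so use a post-run count to calculate rate / (sperm per µl × 2 µl). Whole-well division would shrink an even suspension's budget a hundredfold. Evenness is an assumption, however, and settled cells would inflate the estimate, so look before mixing to count. If a pilot confirms steady rates and oxygen recovery, and no settling appears, build the budget on this value.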